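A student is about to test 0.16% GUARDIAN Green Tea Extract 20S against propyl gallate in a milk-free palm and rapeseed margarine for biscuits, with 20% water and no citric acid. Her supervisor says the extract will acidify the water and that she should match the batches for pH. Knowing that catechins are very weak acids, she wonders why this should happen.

Do catechins explain the drop?

No. The extract lowers the water phase from nearly pH 8 to just above 4, which compounds with a first pKa around 8–9 cannot do at this concentration.

What does explain it?

The source is unsettled. Candidates are acid added by the manufacturer to stabilize catechins, native tea acids, and acids formed during processing or heated separation.

Must she identify it before starting?

No. She should measure her lot at 8 g/L in process water against water alone, then bring the propyl gallate batch and an extract-free control to the extract's pH.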